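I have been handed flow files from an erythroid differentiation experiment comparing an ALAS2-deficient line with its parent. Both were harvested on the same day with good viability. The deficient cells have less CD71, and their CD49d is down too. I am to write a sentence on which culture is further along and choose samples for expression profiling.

These signals come from surface proteins whose abundance can reflect metabolism as well as stage. Heme-starved, iron-loaded cells may lose both while remaining immature, so I cannot count CD49d as a second witness. The evidence for that is narrow, which means I need my own slides. I will score stained cytospins blind, by nuclear condensation and cell size, and let them decide the direction. Then I will restage after differentiation with 1 mM 5-aminolevulinic acid, which should ease a heme-dependent lag. For profiling, I will skip marker sorting and harvest parental cells early, when they look no more mature than the mutants.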